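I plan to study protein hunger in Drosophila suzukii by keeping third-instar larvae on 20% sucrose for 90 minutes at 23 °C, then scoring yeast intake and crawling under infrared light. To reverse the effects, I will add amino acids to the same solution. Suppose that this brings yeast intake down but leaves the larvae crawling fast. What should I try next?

Notice that your rescue replaces a nutrient while leaving the rest of the treatment in place. When a treatment creates two needs, meeting one can leave behaviour driven by the other untouched. Your supplemented larvae still sit in strong sugar, which probably pulls water from them, so you could waste weeks on richer supplements.

In D. melanogaster, this exposure roughly doubles drinking, and water alone restores normal crawling although the larvae still lack protein. Their appetite for yeast is thus no guide to the cause of their speed. For suzukii this is only a suspicion, so test each readout separately.

Move sucrose-treated larvae to plain water for 15 minutes, and compare their crawling, drinking and yeast intake with those of fed larvae and larvae left on sucrose. Rinse all groups equally briefly. If thirst is responsible, speed should fall while the yeast appetite persists.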